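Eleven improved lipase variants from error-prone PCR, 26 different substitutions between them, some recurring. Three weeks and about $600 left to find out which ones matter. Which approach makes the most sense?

I'd make about ten single mutants in the parent, chosen mainly by recurrence after a check against the unselected library, and then combine the winners. At roughly $30 each for primers, reagents and sequencing, making all 26 would exceed your budget.

1. Spend the first few days ranking the substitutions and sequencing four random unselected clones, for about $60. A minor template variant or early PCR error can spread through a library and recur in clones that look unrelated, so treat anything also found in those four as probable background. Four clones only expose common background, so recurrence is still just a lead. Among the rest, favor positions changed to different amino acids, recurring substitutions, and those in your best variant. Any variant with just one substitution has already given you its answer. Break ties with a structure or AlphaFold model, looking near the lid and substrate pocket.

2. While the primers ship, retransform all eleven variants and retest them in triplicate. Drop candidates found only in variants that no longer beat the parent.

3. Build the singles by site-directed mutagenesis, allowing about $300. Sequence the whole gene from one colony each and keep two spares.

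4. In week two, assay four independent cultures per mutant alongside the parent, empty vector and original variants. Use your screening conditions, plus your real substrate if it differs, since gains on nitrophenyl esters may not carry over to triglycerides. Run the soluble fractions on a gel to spot expression gains.

5. In week three, spend about $150 on combinations and follow-ups, leaving the rest for repeats. If a single matches its source variant, the other changes are probably passengers. If it falls short, revert it in that variant, where a loss of activity shows that it contributes alongside a partner.

If most of the improvement sits in two or three variants, I'd instead revert each of their substitutions individually, which also catches changes that only work together. If your screen handles several hundred clones cheaply and you mainly want a better enzyme, shuffle the eleven with the parent and sequence the winners, though three weeks leaves little room for a failed library.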